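"The label is damaged" is the natural verdict when RNA propargylated at adenosine N3 comes off a purification gel ten daltons light. In fact the label still couples normally. It is probably the base that has opened and lost a fragment.

Sequencing of DNA repair fragments can mislead too. Some polymerases amplify fragments lacking an adapter, probably by priming internally, and the trimmed reads map cleanly to false endpoints. The chemistry is unrelated, but both workflows generate altered material that still performs well in a standard test.

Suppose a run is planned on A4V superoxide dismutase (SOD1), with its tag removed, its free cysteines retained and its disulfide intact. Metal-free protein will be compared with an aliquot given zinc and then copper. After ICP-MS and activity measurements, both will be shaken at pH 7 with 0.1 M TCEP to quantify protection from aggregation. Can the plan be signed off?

The samples differ by a whole reactive procedure, of which only the intended outcome is tested. Copper addition occupies the position of the gel or amplification, and enzyme activity that of the working label. Cysteine can be oxidized beyond recovery in fully loaded, fully active SOD1. Such material can remain unaggregated where cell-metalated protein aggregates, probably through this modification, so protection would be overstated. Add these steps first.

1. Set aside as-isolated protein, measure its metals and shake it alongside the others.
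2. Treat each preparation at 0.5 mg/ml with 3 mM fresh 5 kDa maleimide-PEG in 1% SDS (pH 7, 37 °C, three hours). Count thiols by SDS-PAGE shifts.
3. Strip some reconstituted protein and retest it.
4. Unless thiols are preserved and aggregation returns, base conclusions on as-isolated versus metal-free protein.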